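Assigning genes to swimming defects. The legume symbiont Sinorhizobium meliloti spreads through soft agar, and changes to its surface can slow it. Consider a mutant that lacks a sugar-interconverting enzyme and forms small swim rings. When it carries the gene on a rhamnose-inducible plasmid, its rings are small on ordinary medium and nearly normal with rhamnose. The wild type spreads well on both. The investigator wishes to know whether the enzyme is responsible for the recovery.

Test the mutant carrying empty vector on the inducing medium before attributing recovery to the gene. Rhamnose changes the cell's sugar supply while it switches on expression, and either change might enlarge the ring. A wild type that already swims well cannot distinguish them.

Inoculate wild type, empty-vector mutant and complemented mutant side by side, with and without rhamnose. Divide each ring diameter by the wild-type diameter on the same medium. The gene's contribution is the complemented value minus the empty-vector value, both taken with rhamnose.

If the empty-vector mutant remains impaired while the complemented strain spreads, complementation is supported. If both recover equally, the experiment is uninformative and should be repeated with the native promoter or a non-sugar inducer. Such recovery shows that the defect depends on the medium, without making the deletion irrelevant.

Metabolic diagrams and polysaccharide measurements are no substitute, because a sugar can reverse a phenotype with no known bypass and no detectable return of polymer. Evidence for this comes from limited work on phage susceptibility, so only the control will show whether it applies to swimming.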